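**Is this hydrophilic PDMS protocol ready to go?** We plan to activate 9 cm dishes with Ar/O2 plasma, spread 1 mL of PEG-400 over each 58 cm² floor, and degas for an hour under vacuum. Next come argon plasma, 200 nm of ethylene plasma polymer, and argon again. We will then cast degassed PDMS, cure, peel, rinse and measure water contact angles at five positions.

**Best answer:** Most people would ask about bubbles, but you are degassing both liquids, so that is covered.

My hesitation is that you build a tiny thickness of solid on a pool and then use it as the bottom of a mould. A pool gives way when pressed. A puckered sheet can probably serve as a mould only where its low points are grounded on the vessel, so a pool that looks shallow may still be far too deep.

One millilitre over your floor is about 170 μm. The skin's wrinkles measure 40–100 μm from peak to valley, and extend only half that distance downward. Floor contact is an inference, but the outcome at your depth is known: the skin is incomplete, and the peeled face reads near 115°. You would lose the batch and be tempted to retune a sound plasma recipe.

So change the filling step before you run it. The PEG has to be 20–30 μm deep, about a sixth of what you propose. Weigh each dish after activation, flood it with about 6 g, and spend your hour of vacuum with the dish tipped opening-down at about 35°, which drains and degasses together. Weigh it again, aiming for 0.13–0.20 g of PEG and remembering that any on the walls is included. Extend the draining if it is heavy, then run your plasma sequence and confirm that the skin is dull and continuous before casting.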